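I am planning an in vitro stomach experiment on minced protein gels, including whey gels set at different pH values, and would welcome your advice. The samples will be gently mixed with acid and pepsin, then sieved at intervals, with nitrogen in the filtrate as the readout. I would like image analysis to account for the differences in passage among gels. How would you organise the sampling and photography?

Build the schedule around seeing the digest as the sieve receives it. Equal mincing does not guarantee equal passage: whey set at pH 5 can pass fully while its adhesive pH 3 counterpart remains behind in clusters that mild agitation leaves intact. Imaging only starting material or diluted samples will therefore promise too much passage.

Record the fresh mince both as it is and dispersed. For each interval, allocate one tube to sieving and another to photography.

The essential picture comes first. Decant the photography tube softly into a wide dish and capture it right away, with no water, dye or brushing. Incline the dish to find joined pieces. Switch off watershed, compute 2√(area/π) for every cluster or free piece, and state what proportion of the area belongs to objects bigger than the aperture.

Next, disperse that material and image it again. Divide the intact area-weighted median diameter by the dispersed one. Values reliably above one, and above a nonsticky control, suggest clustering.

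Keep sieve rinsing light and uniform. Since this scheme has not been formally tested, try it on a few tubes and see whether the intact images match nitrogen passage better.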